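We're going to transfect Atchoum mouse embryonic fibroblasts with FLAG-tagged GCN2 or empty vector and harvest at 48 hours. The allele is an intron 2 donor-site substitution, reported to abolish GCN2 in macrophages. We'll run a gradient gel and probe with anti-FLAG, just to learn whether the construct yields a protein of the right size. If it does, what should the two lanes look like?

Your empty-vector lane looks at first like an assumed zero, and systems labelled inactive often keep enough output to lift a baseline. In plant cells, an uninduced gene for making auxin can leak enough to promote growth and hide the benefit of induction. Your cells have a remainder too: whatever the macrophage report suggests, Atchoum fibroblasts contain GCN2 with or without UV.

To mislead you, though, that protein would have to contribute to your signal. It carries no FLAG tag, so its presence can't change the answer. Expect a tagged band near 190 kDa with the construct and no such band with empty vector. Those two lanes are enough.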